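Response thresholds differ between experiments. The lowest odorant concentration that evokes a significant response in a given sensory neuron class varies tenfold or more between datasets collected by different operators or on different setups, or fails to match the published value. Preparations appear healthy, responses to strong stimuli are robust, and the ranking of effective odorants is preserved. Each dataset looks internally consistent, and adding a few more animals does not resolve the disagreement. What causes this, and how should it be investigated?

The likeliest cause is that the same nominal dilution delivers different concentrations. Airflow, solvent, cartridge age, headspace depletion and tubing adsorption all shift thresholds while sparing saturated responses and odorant ranking.

- First reanalyze all datasets with one response window and criterion, since significance depends on noise and trial count. Matching EC50s with different thresholds implicate noise or analysis.
- Compare readouts. Imaging converging terminals pools dozens of axons and may detect responses that single-neuron recordings miss, even with a few more animals. Calcium can also change independently of firing, so run both curves with identical delivery.
- Measure delivery at the preparation with a photoionization detector, extrapolating cautiously below its detection limit.
- Swap fresh dilutions, then olfactometers, then operators, and see which the threshold follows.
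- If delivery matches, check background odor, animal age, feeding state and indicator expression.

Standardize whichever factor matters, and run a reference odorant curve every session. Without calibrated delivery and matched readouts, compare thresholds only within a setup, and don't expect to match published dilutions.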